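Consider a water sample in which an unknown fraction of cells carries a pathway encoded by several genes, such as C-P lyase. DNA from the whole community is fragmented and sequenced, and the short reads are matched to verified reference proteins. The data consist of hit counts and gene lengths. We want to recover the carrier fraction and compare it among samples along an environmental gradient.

Reads fall approximately in proportion to the amount of DNA present. A universal single-copy gene of length L therefore receives about D × L hits, where D reflects sequencing depth. Estimate D by averaging hits ÷ length over several such genes.

If a fraction p of cells carries a pathway gene at a mean of c copies, that gene receives p × c × L × D true hits. A fragment of 30–40 amino acids can also match despite coming from another kind of protein. Calling these extra hits B and the total H, we obtain

estimated prevalence = H ÷ (c × L × D) ≈ p + B ÷ (c × L × D).

One gene cannot separate these two terms. When p is small, background can dominate, flattening contrasts or imposing its own trend. Even with curated references and tuned cutoffs, a marker such as phnJ can sit about tenfold above a partner and change in the opposite direction.

Required partners share p but need not share B, which gives the procedure.

1. Select at least three required genes, establishing co-occurrence and c from reference genomes.

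2. Search for each separately and evaluate the estimate.

3. Check that their ratios approach one, within counting error and single-copy scatter.

4. Since true carriers supply every subunit, tabulate best-hit taxonomy by gene and habitat, and recalculate from lineages common to all.

5. Probe any excess through stricter identity cutoffs, general database searches, pileups along references and gene neighborhoods in assemblies. Reducing B should produce convergence.

6. Accept only trends shared by every gene, because two may have correlated backgrounds.

7. Without convergence, give all estimates and provisionally prefer the lower, taxonomically plausible ones, since B only adds.

The background term is inferred rather than demonstrated, and the model omits true reads lost through sparse references. Steps 4 and 5 help identify which gene is wrong. Finally, p describes genetic capacity alone.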